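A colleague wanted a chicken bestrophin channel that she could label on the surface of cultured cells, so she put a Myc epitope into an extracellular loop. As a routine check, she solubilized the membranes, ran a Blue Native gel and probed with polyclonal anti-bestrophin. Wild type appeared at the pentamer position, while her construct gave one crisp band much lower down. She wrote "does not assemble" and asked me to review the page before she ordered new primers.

Her blot supports only "pentamer not detected." An insertion can spoil the epitopes a serum mainly recognizes, while neighboring subunits cover the rest, leaving only free subunits visible. I advised splitting one extract between two native blots, one for bestrophin and one for Myc, with untagged and working tagged channels as controls. Either antibody could establish that pentamers form, but both could miss them. She should therefore also record calcium-activated chloride currents against mock-transfected cells. Her verdict needs both probes to show only smaller species, together with a corresponding change in current.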